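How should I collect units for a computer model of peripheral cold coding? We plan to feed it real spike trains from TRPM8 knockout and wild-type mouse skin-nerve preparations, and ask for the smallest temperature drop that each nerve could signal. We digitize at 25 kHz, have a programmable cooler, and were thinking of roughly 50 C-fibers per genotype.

Best answer: A detection limit may be set by a population's few most sensitive members. A small collection can easily contain none of them, and resampling it in software won't put them back.

In the knockout, ordinary responders begin around 24°C, whereas a sparse, stronger class begins around 32°C. The customary glass-rod search can miss even its mechanosensitive members, probably by chance alone. Your model would then need far more cooling than the real nerve does.

Build two libraries for each genotype, both from a 33–35°C baseline. For one, find 50 units mechanically and cool them all, which gives your responder percentage. For the other, sweep ice slowly just above the corium, without touching, across at least 100 filaments, and log every one. Isolate the briskly firing units, rewarm, and record a 60-second ramp to about 7°C. Tag each train by search method, and enter the ice-found units as a separate rare class, trying a range of abundances guided by their incidence per filament.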